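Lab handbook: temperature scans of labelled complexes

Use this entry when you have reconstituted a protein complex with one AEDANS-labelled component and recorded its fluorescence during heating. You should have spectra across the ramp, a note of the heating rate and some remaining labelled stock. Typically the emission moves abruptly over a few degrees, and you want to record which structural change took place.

People usually read blue as burial and red as exposure or dissociation. This overlooks the environment supplied by the detached subunit: a myosin essential light chain can turn bluer on release.

1. Above all, compare unheated free stock with the complex, exciting at 365 nm. This shows what release looks like for your label. Matching spectra exclude release as the sole cause.
2. Plot I450/I535 and locate the step's midpoint, so that runs can be compared.
3. Scan the stock alone. A flat trace suggests that the step needs the complex.
4. Try labels distant from the interface, since similar transitions argue against one lost contact.
5. Delay aggregation with an equal mass of αB-crystallin. An unmoved step argues against burial in aggregates.
6. Cool heated aliquots, centrifuge for 20 minutes at 140,000 g and examine supernatants by gel for physical evidence. Aggregates can trap released subunit, making recovery low.
7. Run calorimetry at the same rate, because irreversible transitions depend on it. Coincidence links probable release to unfolding but leaves their order unknown.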